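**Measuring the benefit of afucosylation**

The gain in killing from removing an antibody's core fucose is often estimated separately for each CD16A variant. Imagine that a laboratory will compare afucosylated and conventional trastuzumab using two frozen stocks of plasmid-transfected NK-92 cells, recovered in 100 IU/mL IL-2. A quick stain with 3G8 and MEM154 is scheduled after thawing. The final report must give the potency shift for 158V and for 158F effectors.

Each potency shift can be attributed to a variant only if the stock is correctly identified, and the scheduled stain cannot ensure that. MEM154, though V-specific, gives a weak signal on NK-92 transfectants of either variant and separates them poorly. Reading a dim, 3G8-positive stock as F could put V results in the F column. Sequence cDNA from each recovered stock across position 158, and use 3G8 to verify that the receptor is on the surface. Report the potency shifts under the sequenced variants, without relabeling any stock for weak MEM154 staining.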